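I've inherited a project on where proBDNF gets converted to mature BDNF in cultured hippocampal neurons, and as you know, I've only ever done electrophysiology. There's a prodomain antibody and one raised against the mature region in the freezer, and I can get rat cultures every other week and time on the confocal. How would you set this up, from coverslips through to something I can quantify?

I'd double-stain and map the ratio of prodomain to mature-region signal. The mature-region antibody sees both forms, so a falling ratio suggests conversion, although folding or binding partners might also hide the prodomain. First check that the antibodies come from different species and lose signal after BDNF knockdown.

Plate about 50,000 neurons per 12 mm polylysine-coated coverslip. At 14 to 21 days, fix in 4% paraformaldehyde for 15 minutes, permeabilise in 0.1% Triton for 10, and block in 5% serum for an hour. Apply both primaries (initially 1:200) plus chicken anti-MAP2 to mark dendrites overnight at 4°C, then fluorescent secondaries (1:500) for an hour, washing in PBS between steps. Include control neurons expressing cleavage-resistant proBDNF, checking that they show no mature band on a blot.

Mount and image ten neurons per coverslip at fixed, unsaturated settings. In Fiji, measure background-subtracted ratios in somata and processes across at least three cultures, counting each culture as one replicate. Wherever the ratio falls similarly in the control, you can't call it conversion.

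Cleaved prodomain can remain in vesicles, so confirm conversion by blotting lysate and medium (about 32 versus 14 kDa).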